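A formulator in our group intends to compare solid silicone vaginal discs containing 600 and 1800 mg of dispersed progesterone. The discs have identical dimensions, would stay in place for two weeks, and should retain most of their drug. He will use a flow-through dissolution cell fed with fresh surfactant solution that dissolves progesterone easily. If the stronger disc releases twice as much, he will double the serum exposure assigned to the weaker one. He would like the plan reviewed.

A quick doubling could credit the stronger disc with a dose that it never delivers. Same-size silicone matrix rings worn for around 18 days release almost as much progesterone at 375 mg as at 1500 mg, despite a roughly threefold gap in isopropanol/water. A disc need not share that ceiling, but if it does, a cell continually supplied with good solvent would hide it.

He should have a few discs of each strength worn for two weeks, assay the remaining drug, and subtract it from the loading. He should then compare the high-to-low ratio of released amounts with the cell's ratio over the same period.

Matching ratios would justify his scaling between these strengths. A worn ratio near 1 against a cell ratio of 2 would require separate calibration of each strength. Anything between would require separate calibration and an additional strength.

Should calibration be necessary, the ring procedure is the first candidate:

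1. Fit each cumulative bench curve to P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)). P0 is the initial burst, A is the quickly released pool, and B is the rest of the loading.
2. Divide α and β by (1 + γ), adjusting γ until the day-14 value equals that strength's mean worn release.
3. Use the slowed curves as inputs to a population serum model.
4. To predict intervening strengths, calibrate at least four, fit a quadratic of γ against loading and stay inside that range. Omit a middle strength, refit, and aim to predict its average total exposure and peak within 10%.

The formulator asks, "Do we actually know what makes the rings level off?"

The likeliest explanation is that poorly soluble progesterone saturates the little vaginal fluid available, but that is unproven. Measuring residues works whatever the cause, so add the worn discs before assigning any exposure to 1800 mg.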